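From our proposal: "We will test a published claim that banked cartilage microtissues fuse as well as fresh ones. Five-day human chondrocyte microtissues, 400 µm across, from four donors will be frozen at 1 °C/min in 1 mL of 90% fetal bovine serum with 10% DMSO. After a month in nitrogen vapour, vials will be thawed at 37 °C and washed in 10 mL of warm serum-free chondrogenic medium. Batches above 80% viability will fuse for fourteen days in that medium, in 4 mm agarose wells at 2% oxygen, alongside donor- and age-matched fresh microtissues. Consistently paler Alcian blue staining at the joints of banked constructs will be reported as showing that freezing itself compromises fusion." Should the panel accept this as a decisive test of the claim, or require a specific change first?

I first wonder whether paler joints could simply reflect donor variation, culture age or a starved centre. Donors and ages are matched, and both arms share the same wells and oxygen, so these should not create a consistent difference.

Would a poor result condemn freezing, or only this way of recovering the tissue? A decisive test has to give banking a fair chance, and the banked arm alone is both frozen and then washed out of its freezing medium. If that wash does harm, it will do so for all four donors, and an overall viability score will not tell me whether the dead cells lie where the joints form.

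I cannot get further by argument, since a single warm wash looks entirely routine. It took an experiment to find that going directly from 90% serum into serum-free medium can kill their outer cells while overall viability stays fairly high. The joints then remain pale after fusion. Abrupt loss of protein is the presumed reason, but extra washes also alter how DMSO leaves, so I would not call the mechanism settled.

I would have the panel require stepwise washing first. Remove the DMSO in 10 mL of warm medium with 90% serum, give five minutes in 50% and five in 10%, and only then go serum-free. The evidence for this is narrow, so I would image a few microtissues from each washing method with a live/dead stain, looking for a dead rim. As written, the experiment could blame freezing for an avoidable washing injury.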